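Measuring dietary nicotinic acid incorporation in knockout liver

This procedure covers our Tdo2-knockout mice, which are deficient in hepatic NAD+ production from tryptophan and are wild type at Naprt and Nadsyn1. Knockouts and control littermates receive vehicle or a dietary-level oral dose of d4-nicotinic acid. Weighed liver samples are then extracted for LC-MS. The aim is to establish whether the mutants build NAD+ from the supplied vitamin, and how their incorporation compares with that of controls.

Use ordinary label incorporation for this line. That readout becomes misleading when NAD synthetase is blocked and nicotinic acid riboside builds up in tissue rich in BST1, which can replace the labeled base with unlabeled nicotinamide. These mice have normal Nadsyn1, the synthetase gene, and their defect lies in the tryptophan branch. Nicotinic acid therefore has its full Preiss–Handler pathway available and carries its ring into NAD+.

1. Match dose per body weight, feeding state and collection time across genotypes. Liver NAD+ varies with feeding and time of day, and labeling depends on the interval after dosing.
2. Freeze the liver promptly and extract it cold with an internal standard whose mass does not overlap the tracer products. This limits degradation and accounts for recovery.
3. Integrate NAD+ from M+0 to M+4. Take particular care to include M+3, because redox cycling removes one ring deuterium and monitoring M+4 alone would miss much of the product.
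4. Correct for natural isotope abundance and tracer purity. Vehicle samples should then show essentially no label, which provides a check on the correction.
5. Add M+1 through M+4 and convert the sum to pmol per milligram of liver. This is the primary result, because it measures NAD+ containing the supplied ring.
6. Divide that amount by total NAD+ to obtain enrichment. Report both values, since a smaller pool in the mutants would give higher enrichment for the same incorporation.
7. Calculate the knockout mean minus the control mean for labeled NAD+, with a confidence interval. Count each mouse once, because repeat injections capture only analytical variation.

Read labeled NAD+ clearly above background as evidence that the liver used the vitamin. Describe the result as incorporation at the sampled time, since estimating a synthesis rate requires a time course.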